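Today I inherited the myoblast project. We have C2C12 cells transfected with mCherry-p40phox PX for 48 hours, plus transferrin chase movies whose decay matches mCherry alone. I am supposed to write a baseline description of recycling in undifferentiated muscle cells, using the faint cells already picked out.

Can I call these cells a baseline? PX ties up PI3P and, like blocking Vps34, can erase the central Rab11a compartment without slowing transferrin release. Faintness does not guarantee protection. That is known from fibroblasts, so myoblasts need checking.

I'll load transferrin for 45 minutes, stain Rab11a and γ-tubulin, and take stacks of PX, non-binding R57Q, mCherry-only and untransfected cells. Then I'll plot the share of Rab11a near the centrosome against brightness. If no PX level matches the controls, my baseline must come from probe-free cells stained for EEA1.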